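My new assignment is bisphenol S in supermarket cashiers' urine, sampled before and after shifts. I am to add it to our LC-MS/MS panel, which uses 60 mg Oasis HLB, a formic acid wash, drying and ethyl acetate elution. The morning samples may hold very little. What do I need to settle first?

I can't borrow the panel's recovery. Under these conditions HLB recovers bisphenol S far worse than 30 mg Bond Elut Plexa, although Plexa loses most 5-hydroxy-imidacloprid. If HLB is gripping the phenol too tightly, another eluent might help, but I'll compare cartridges first.

On each, I'll spike pooled urine in triplicate before extraction, and matching eluates before evaporation, using labeled bisphenol S plus our panel. HLB gets double solvent volumes. Recovery is 100 × early-spike area / late-spike area. I'll move to Plexa unless it sacrifices something needing even more sensitivity.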